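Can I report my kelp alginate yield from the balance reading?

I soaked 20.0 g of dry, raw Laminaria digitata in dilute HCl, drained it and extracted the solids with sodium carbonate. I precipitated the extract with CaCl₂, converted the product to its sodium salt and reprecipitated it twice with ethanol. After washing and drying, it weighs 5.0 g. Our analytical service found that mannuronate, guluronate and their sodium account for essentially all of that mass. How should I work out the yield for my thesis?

Most people would first divide the product mass by the dry seaweed mass, and for your sample that is correct. The yield is 100 × 5.0 ÷ 20.0, or 25%.

That calculation goes wrong when someone extracts with only very dilute acid or alkali, adds calcium chloride and calls whatever settles alginate. Such gentle treatment releases fucoidan but little alginate. The solid can contain more fucose than mannuronic acid, and its weight may overstate alginate severalfold. A yield then has to be calculated from measured sugars.

You already have the measurement that settles this. The two uronates and their counterion account for your product, as one would hope after acid pretreatment, carbonate extraction and reprecipitation. There is no appreciable foreign material to subtract, so no further analysis is needed.

Write "25% isolated sodium alginate, based on raw seaweed dry mass", and give the composition in your methods. You can compare that figure with other yields of purified sodium alginate expressed on the same basis.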